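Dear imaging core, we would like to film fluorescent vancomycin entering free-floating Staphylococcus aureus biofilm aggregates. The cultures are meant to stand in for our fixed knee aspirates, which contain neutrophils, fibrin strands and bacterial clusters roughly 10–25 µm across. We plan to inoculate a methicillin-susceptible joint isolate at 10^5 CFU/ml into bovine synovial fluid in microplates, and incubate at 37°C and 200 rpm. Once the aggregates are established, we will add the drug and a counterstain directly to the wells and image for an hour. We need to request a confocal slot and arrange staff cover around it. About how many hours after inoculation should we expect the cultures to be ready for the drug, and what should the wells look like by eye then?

The clusters to be matched are only 10–25 µm across, which is too small to pick out by eye. That makes me wary of the familiar endpoint for synovial fluid cultures, an overnight incubation ending in a visible clump. Such a clump could be a millimetre wide, and since diffusion time rises with the square of distance, it would give a very different film of vancomycin entry.

In the knee, neutrophils and the surrounding fibrin may help keep clusters small and separate, even in an established infection. These wells have no immune cells restraining growth, and shaking keeps bringing clusters together. I therefore expect the cultures to pass through the clinical size range early and then outgrow it, although results on how aggregate size changes over time differ between labs.

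Could they be ready within an hour? Staphylococci clump quickly through fibrinogen binding when cells are plentiful, but at 10^5 per ml they start about 200 µm apart, so growth must do much of the initial work. A cluster of the desired size holds hundreds to a few thousand cells. Allowing an hour of lag and doubling every forty to sixty minutes gives roughly thirty to two hundred descendants per founder by six hours, with merging plausibly supplying the rest.

Methicillin susceptibility shouldn't affect this schedule, and vancomycin kills slowly enough that I don't expect clusters to disappear during filming. The batch of synovial fluid matters more, because it could alter both growth and clumping.

I would plan to add the drug about six hours after inoculation, with the confocal and staff booked from hours five to nine. The wells should look almost like uninoculated fluid, at most faintly hazy, with no visible flakes or central clump. My one check would be a pilot plate, viewed hourly under a microscope from hour three, to size the clusters before confirming the slot. I am confident about the unremarkable appearance, but only moderately sure of the timing, which could shift by two hours.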